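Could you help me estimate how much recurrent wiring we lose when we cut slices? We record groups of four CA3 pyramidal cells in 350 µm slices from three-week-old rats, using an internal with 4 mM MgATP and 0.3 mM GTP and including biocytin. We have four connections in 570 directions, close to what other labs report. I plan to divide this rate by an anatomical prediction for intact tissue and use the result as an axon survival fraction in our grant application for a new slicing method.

Your calculation assigns every missing connection to the blade, but patching may be hiding connections that survived. Pipettes under positive pressure spill internal solution, and its ATP and GTP may suppress transmission before you break in. In rat CA3, standard recordings can show 1% or less where nucleotide-free recordings show around 4%. Agreement with other labs offers little protection if they use similar solutions.

Start with the decisive experiment. Alternate slices between your present internal and one lacking both ATP and GTP, keeping age, temperature, subregion and cell spacing matched. Budget about 500 tested directions for each. Use little pressure, avoid repeated approaches, and watch for rundown in the nucleotide-free cells.

For each solution, calculate connections divided by tested directions. Then calculate the ratio between solutions, with intervals that allow for clustering by animal. Because the slicing is identical, a clear gain without nucleotides cannot be explained by cutting.

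Next, trace your biocytin fills. If axons often contact the dendrites of apparently unconnected partners, severing is a poor explanation. Contacts are not all synapses, so an anatomical prediction can also inflate your apparent loss.

If you can, check without pipettes. Image a sparsely expressed, soma-targeted voltage indicator at 1 kHz and room temperature. Require ten or more spontaneous spikes in both sources and targets, average each target around the source's spikes, and divide by the target's own spike height. Count fast-rising, slowly decaying responses beginning within about 2 ms. Drop noisy directions and those with cross-talk, common within 50 µm, from both counts. Responses should be absent in unconnected neighbours and disappear under AMPA receptor blockade. Weak connections will still escape you.

The size of the nucleotide effect is uncertain and spill is an unproven explanation, so measure it in your own slices. Until then, give the application a detection rate with its internal solution and leave out the survival fraction.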